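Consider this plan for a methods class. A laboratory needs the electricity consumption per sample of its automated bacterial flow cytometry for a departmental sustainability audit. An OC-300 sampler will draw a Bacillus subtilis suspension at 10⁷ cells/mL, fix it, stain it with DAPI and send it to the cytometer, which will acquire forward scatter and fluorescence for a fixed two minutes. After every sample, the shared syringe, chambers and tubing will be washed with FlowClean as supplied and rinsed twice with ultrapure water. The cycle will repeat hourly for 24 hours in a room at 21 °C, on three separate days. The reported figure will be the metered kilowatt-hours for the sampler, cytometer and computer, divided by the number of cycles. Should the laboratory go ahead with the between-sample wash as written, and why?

The reported quantity is energy per cycle, so the wash could spoil it only by changing how long or how hard the equipment runs in a way that misrepresents routine operation.

FlowClean passes through the shared syringe, chambers and tubing, and a trace could survive two rinses and meet the next sample. There it might damage cells, alter DAPI staining or add background fluorescence. That could matter for a cell count, but acquisition stops after two minutes regardless of how many events are recorded. The lasers and fluidics therefore run for the same time, and any change in computing load should be negligible beside the baseline draw. The same reasoning covers carryover of cells or dye.

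Residue could also foam or form deposits, causing a blockage and an aborted cycle. However, the cleaner is made for cytometer fluidics, the suspension is dilute, and two water rinses separate the cleaner from the next dose of fixative and stain. The lines then wait in a rinsed state, with little salt to crystallise or nutrient to support growth. Nothing stated suggests that fouling would interrupt a 24-hour run.

Finally, pumping the cleaner and rinses to waste uses electricity. This is a real part of processing each sample and is captured by metering the sampler, so omitting it would understate consumption. Making the cleaner and purifying the water also take energy, but both lie outside a figure defined for the three devices. Idle consumption between samples is included, as it should be for an hourly schedule.

The laboratory should go ahead with the wash as written. It can be expected, with high confidence, to contribute a small, repeatable and legitimate share of the kilowatt-hours per sample.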